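Dear colleague,

Things can look sound after losing the ability to do their job. In some Arabidopsis repair mutants, chromosomes appear whole at the first meiotic division, then fall apart at the second. Broken pieces are probably held against their sister copies until these separate, so early scoring overstates repair.

Similarly, ageing flies with flight defects can have long, well-stained nerve branches whose synapses are deteriorating. The stain marks membrane, with or without intact synapses, so anyone who measures only the branches misses the damage.

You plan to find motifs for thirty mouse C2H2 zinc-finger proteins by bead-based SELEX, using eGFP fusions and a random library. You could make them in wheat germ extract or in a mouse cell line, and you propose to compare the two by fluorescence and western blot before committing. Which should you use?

Your comparison also inspects appearance, which can outlast function. A handsome band is your unbroken chromosome or long branch, and could commit you to a source that yields few motifs.

I would start with wheat germ. For human zinc-finger proteins it succeeds about half the time, roughly three times as often as human lysate, for no known reason, and neither glow nor band identifies the winners. For mouse proteins, that is only my suspicion. To settle it, make matched constructs in both systems, including known binders, and select them in one batch. Allow 5 µL of wheat germ reaction per selection per cycle, and choose by the number of reproducible motifs.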